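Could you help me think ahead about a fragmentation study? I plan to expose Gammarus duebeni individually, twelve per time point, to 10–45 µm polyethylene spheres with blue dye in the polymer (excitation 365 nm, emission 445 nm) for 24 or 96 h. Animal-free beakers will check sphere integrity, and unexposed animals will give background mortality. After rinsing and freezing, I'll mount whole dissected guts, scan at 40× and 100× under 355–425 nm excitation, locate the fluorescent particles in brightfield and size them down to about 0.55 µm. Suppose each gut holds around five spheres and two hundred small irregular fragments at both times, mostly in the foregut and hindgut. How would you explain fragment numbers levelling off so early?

Let's follow the animal. It swallows spheres, works them through its gastric mill and passes material along within hours. Steady intake and loss could therefore give a constant fragment load by 24 hours. But we would then expect a load that varies with recent feeding and follows the gut contents, including through the long midgut. A brief rinse and freezing should leave that distribution largely intact.

Now consider what the animal brings with it. Its foregut and hindgut are lined with cuticle, whereas its midgut is not, and the foregut carries many tiny spines, setae and filter structures. Arthropod cuticle fluoresces blue under ultraviolet and violet light, just where we are looking for our dye. In a whole mount, those structures and scraps from dissection can look like small irregular particles. Brightfield won't reject them, because they are real objects, and near 0.55 µm it tells us almost nothing about shape.

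Could this background be large enough? We need only a couple of hundred bright specks per gut, which those linings could easily supply. They would be equally numerous at both times and concentrated exactly where we find our fragments. The mill might trap real plastic, but that explains the hindgut less well. Neither control separates these possibilities, since the animal-free beakers contain no tissue and the unexposed animals are only scored for death.

The likeliest explanation is that most of the fragments are the animal's own autofluorescent material, so the count levels off because it was there before exposure. We should freeze, dissect and image unexposed guts identically, including time-zero animals, and we should expect similar specks without spheres. Before interpreting any kinetics, we should switch to a red dye with a checked tissue background and confirm some larger fragments as polyethylene by Raman microscopy. Only an excess over those blanks would support fragmentation.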